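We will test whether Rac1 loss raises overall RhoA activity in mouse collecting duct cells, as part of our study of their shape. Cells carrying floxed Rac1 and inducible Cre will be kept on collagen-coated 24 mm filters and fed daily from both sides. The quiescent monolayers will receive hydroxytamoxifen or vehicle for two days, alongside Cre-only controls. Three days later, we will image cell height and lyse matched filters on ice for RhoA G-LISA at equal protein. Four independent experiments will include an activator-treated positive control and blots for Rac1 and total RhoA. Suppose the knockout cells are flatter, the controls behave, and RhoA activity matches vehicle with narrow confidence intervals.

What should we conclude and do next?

This would be an informative negative result, since the usual ways of missing a rise in RhoA activity fit these conditions poorly. Residual Rac1 is a fair concern in quiescent cells, which cannot dilute protein by dividing. However, five days from first exposure allows three to five half-lives even if turnover takes a full day, leaving around a tenth or less, and your blots check this directly. Flattening that is absent from the Cre-only controls also indicates that enough was lost to matter.

Material should not be limiting either. A 24 mm filter offers about 4.5 cm², probably a million or more cells and a few hundred micrograms of protein, against tens of micrograms per G-LISA well. GTP hydrolysis during harvest could erase a difference, but the activator response shows that active RhoA survives your handling and that the assay has room to rise. The total RhoA blot covers a change in abundance masking a change in the active fraction, and narrow intervals across four independent experiments argue against noise hiding a large effect.

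What the lysate cannot exclude is a local change. If a junctional pool held a tenth of the active RhoA, a 50% increase there would move the total by only 5%, probably within your interval. An earlier, transient rise could also have passed. Both limit the wording of the claim, but your question concerned overall activity, measured when the shape change is present. Nor does flattening require more RhoA activity, since reduced Rac1-dependent actin assembly at lateral contacts could plausibly lower the cells by itself.

Conclude that Rac1 loss flattens these cells without raising overall RhoA activity at day five, and give the upper confidence limit as the largest increase compatible with the data. Report the experiment as designed and carry on with the shape study.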